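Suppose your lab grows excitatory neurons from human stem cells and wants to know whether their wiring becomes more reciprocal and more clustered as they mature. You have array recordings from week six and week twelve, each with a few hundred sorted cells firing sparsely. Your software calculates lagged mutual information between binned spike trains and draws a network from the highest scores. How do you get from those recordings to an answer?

A spike that predicts silence carries information, just as a spike that predicts firing does. So even among excitatory neurons, many top scores can belong to anticorrelated pairs, most of them unconnected. Your clustering would then describe false edges.

Settle the timing first, because real synapses can look negative at the wrong lag. Compare bin widths, lags and thresholds in simulations resembling your cultures. If timing is precise and delays vary, scan lags with roughly 1 ms bins and take each sign at the cross-correlation peak. That is untested in combination with what follows, so check it too.

Now comes the step that matters most. Binarize the trains and count the four combinations of source state and later target state, with 1 meaning a spike. Multiply each score by the sign of n11·n00 − n10·n01. Plot unsigned scores against correlation, report the tail's negative fraction, and keep only positive pairs. If that fraction is large, you may get several times as many connections at the same precision. If it is small, expect little. Don't call the rejects inhibitory, since absent excitation looks similar.

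Three refinements follow. Raise the retained scores to the power that minimizes skewness. Next, regress them on background, which is the source's mean outgoing score times the target's mean incoming score, excluding that pair, and keep the residuals. Finally, divide each residual by sqrt(max(v, median v)), where v multiplies the standard deviations of the source's outgoing and target's incoming residuals.

Check each step in simulation by counting connections at fixed precision, judging recovery against synapses whose target ever fired in the source's bin or the next. Then compare your two ages at matched edge density, remembering that same-bin information inflates both reciprocity and clustering. Support for all this comes from a narrow family of model networks, and unused synapses stay invisible, so your edges remain candidates.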